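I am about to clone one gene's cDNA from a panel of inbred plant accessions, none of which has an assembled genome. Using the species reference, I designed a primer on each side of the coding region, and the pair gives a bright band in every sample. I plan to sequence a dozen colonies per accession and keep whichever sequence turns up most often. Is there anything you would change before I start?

You could end up reporting a minor transcript as the accession's only sequence. Even inbred plants can carry duplicated first exons whose different 5′ UTRs make their transcripts amplify very unequally. Bright bands do not exclude this, and repeats or extra colonies preserve the bias.

Amplify every accession separately with two non-overlapping 5′ UTR primers, one near the start codon and one farther upstream, using a common reverse primer. Tally about twelve clones from each. If they disagree or an alternative recurs, sequence the genomic locus, including upstream DNA, assign transcripts to copies or alleles, and report every confirmed form.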